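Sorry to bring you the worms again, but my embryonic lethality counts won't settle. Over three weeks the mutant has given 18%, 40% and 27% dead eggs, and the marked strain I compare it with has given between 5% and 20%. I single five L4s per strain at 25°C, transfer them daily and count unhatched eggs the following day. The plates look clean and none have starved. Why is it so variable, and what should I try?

My best bet is temperature, amplified by small samples. Many strains are near their limit at 25°C, where one degree can change lethality considerably. Check whether both strains had their bad weeks together, which would point to conditions. Put a logger beside the plates, keep the strains in one box, and standardize the temperature at which the mothers grow up.

Next, look at your counts by mother. With only five, one poor brood can swing the total. Use 10 to 15 per strain and treat each mother as a replicate.

The marked strain is also suspect, since N2 usually gives only about 1 to 2% dead eggs. Markers or background mutations can add lethality, and translocation balancers produce dead embryos themselves. If it stays high while N2 is fine, thaw a fresh copy or outcross it.

Finally, if lethality jumps on the last days, you may be counting unfertilized oocytes, which look brownish and soft and lack a shell. Exclude them, score a full 24 hours after removing the mother, and count larvae for the denominator.

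For the next run, I'd test the mutant, the marked strain and N2 together at both 20°C and 25°C, three times. If only the mutant still wanders, outcross it and report each run against its own control.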